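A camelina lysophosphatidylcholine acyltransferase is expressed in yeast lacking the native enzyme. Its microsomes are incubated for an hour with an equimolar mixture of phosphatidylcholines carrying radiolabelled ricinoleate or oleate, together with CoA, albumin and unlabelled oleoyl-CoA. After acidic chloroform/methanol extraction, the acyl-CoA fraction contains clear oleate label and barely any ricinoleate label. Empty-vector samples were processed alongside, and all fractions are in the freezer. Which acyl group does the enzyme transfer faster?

Follow the label through two consecutive reactions. The enzyme transfers an amount T to CoA, and yeast thioesterases then hydrolyse a fraction h of it. The surviving acyl-CoA is A = T(1 − h), and the free acid is F = Th.

Comparing A between substrates therefore works only if h is similar. Here it is not. Ricinoleoyl-CoA is hydrolysed about five times faster even without albumin, and albumin substantially protects only oleoyl-CoA. For ricinoleate, h approaches one despite the unlabelled pool, so A nearly vanishes however large T is. The apparent preference can be inverted.

Adding the equations eliminates h, giving A + F = T. Obtain F by thin-layer chromatography of the chloroform phase. Obtain A from the chloroform-washed aqueous phase plus precipitated albumin, by saponifying, acidifying, extracting and separating the fatty acids. For each group:

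Transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

This assumes that F passed through CoA, whereas phospholipases release acid directly. Repeat with the CoA scavenger dithionitrobenzoic acid in excess over thiols. If both products drop to traces, compare the totals.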